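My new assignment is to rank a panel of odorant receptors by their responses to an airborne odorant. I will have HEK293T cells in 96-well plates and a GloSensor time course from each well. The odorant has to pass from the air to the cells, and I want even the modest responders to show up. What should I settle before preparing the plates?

A rushed ranking could call good receptors weak simply because I had drained their wells to help the odorant in. Less liquid actually means less signal here: at 20 µL, I should expect only about a third of the peak I would get at 50 µL. Uneven draining would also shuffle the order, and subtracting blanks would not repair it. So the medium volume is the thing to fix first. I will leave a measured 50 µL on the cells in every well, including the unstimulated ones.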